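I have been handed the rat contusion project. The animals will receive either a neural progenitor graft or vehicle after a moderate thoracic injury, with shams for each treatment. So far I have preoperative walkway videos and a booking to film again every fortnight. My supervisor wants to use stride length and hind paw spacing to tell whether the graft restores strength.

A rat that hurts can walk just like a rat that is weak, with short steps and feet set apart. If the graft spares movement but heightens pain, my strongest animals could finish last.

So I need von Frey counts and the mean of three tail flick latencies, before surgery and at every filming, shams included. Heat differences may surface first. The 0.4 g filament is a mouse setting, so I must pilot a force for rats.

For strength, I'll rank groups against their shams on two final tests. Swimming takes weight off the paws, and I'll divide distance by time for unbroken swims clear of the walls. Then I'll average three accelerating rotarod trials. Even the training must wait until the end, in case it works as rehabilitation, though that effect is unproven.

If grafted rats walk worse, react more and perform better, I'll suspect guarding. If they also swim and balance worse, I'll call it a motor deficit. This reasoning rests on limited mouse evidence, so I'll check whether a non-sedating analgesic lengthens their strides.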